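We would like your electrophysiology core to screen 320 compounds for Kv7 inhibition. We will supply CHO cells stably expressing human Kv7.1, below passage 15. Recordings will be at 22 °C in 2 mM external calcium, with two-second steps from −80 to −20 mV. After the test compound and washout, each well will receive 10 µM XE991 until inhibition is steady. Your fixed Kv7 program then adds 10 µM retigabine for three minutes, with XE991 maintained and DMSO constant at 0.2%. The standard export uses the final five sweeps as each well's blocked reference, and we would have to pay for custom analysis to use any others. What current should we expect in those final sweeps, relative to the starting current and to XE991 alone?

We need to consider whether retigabine could bring current back and spoil the blocked reference. That would be a reasonable worry with Kv7.2 through Kv7.5, where it shifts activation to more negative voltages. However, that action depends on a tryptophan in S5 that Kv7.1 lacks. So although our step to −20 mV leaves room for more activation, retigabine should not supply it. At higher concentrations it can weakly inhibit Kv7.1, but at 10 µM, on top of XE991, we would expect little effect.

Could something else in the cells respond? CHO cells have little native voltage-gated potassium current, and we have no reason to expect a meaningful population of retigabine-sensitive channels. We are also supplying Kv7.1 without KCNE1, so the reduced XE991 sensitivity associated with that subunit should not arise.

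Could the block itself change over those three minutes? XE991 stays in the solution, so we are not washing it out, and DMSO remains at 0.2%, so there is no solvent step. Inhibition can develop slowly and depend on channel activation, but we are already waiting until it is steady. Further rundown or lingering test inhibitor would have only the small remaining current to act on.

We should therefore expect the final five sweeps to be essentially the same as with XE991 alone: a small fraction of the starting current, consisting of leak, background and a little unblocked Kv7.1. The exact fraction will depend on expression and seal quality, but we can be highly confident that retigabine will not produce a meaningful recovery. We should use the standard export, with no need to pay for custom analysis.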